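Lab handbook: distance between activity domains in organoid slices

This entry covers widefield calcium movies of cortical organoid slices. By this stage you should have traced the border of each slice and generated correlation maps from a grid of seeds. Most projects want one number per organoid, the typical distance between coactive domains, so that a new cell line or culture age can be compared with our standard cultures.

1. Look for repeating patches and plot correlation against distance. Periodic domains should give a dip and rebound, whereas widespread activity gives a steady decline.
2. Fit Morlet wavelets over a range bracketing the expected spacing, and average the best wavelengths per organoid. Treat this as provisional, since the search always returns something.
3. Fill each traced border with a constant correlation and repeat the same fit. Never skip this step, because edges alone can apparently generate convincing spacings, and similarly shaped slices will agree. If your code subtracts the mean, a constant vanishes, so use a smooth, nonperiodic decay with matched noise.
4. Compute these blanks afresh for every dataset. Evidence for the effect is limited and comes from intact cortex, so borrowed values are unsafe.
5. Within each group, run a paired test of real against blank wavelengths. Record both and the confidence interval of their difference, so readers can judge the separation.
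6. Compare groups only when both have repeating patches and differ from their blanks. Otherwise, record "spacing not established", since matching a blank does not prove that domains are absent.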